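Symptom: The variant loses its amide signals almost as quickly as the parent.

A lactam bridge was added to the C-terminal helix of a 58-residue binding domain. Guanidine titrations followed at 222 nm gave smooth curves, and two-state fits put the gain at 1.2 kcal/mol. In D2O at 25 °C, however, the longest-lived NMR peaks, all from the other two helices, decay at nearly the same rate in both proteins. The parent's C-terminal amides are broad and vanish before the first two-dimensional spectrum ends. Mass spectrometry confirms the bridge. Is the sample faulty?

Those broad, short-lived amides show that the bridge sits in a labile helix, outside the slow-exchanging core. A sound sample can behave this way. Ellipticity counts every helix, whereas the slowest amides report on the last structure to open. Anchoring a frayed helix can shift a smooth titration and inflate the fitted global gain. Treat the predicted slowing, exp(ΔΔG/RT) or nearly eightfold, as a likely ceiling, and expect a core ratio near one.

1. Match pH and temperature between methods, and check for self-association.
2. Sample both proteins on one schedule, densely from a quarter of the parent's core half-life to three half-lives, with a few later points. Aim for 5% precision in rates.
3. Take early one-dimensional spectra to catch amides near the bridge, where effects may be larger.
4. Calculate PF = k_intrinsic/k_observed. Under EX2 conditions, where reclosing outpaces exchange, ΔΔG = RT ln(PF_variant/PF_parent). Use only the most protected core amides for global stability.

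Evidence for this explanation is limited, so check for sharper lines and slower proteolysis around the bridge.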